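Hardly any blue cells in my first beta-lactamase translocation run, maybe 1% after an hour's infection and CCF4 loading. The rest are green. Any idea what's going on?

My best bet is that the bacteria weren't delivering much yet, through poor induction, too little contact or too short an infection. Green cells show that loading worked, and 1% blue is close to background. If a known substrate turned cells blue in the same run, though, skip straight to checking your fusion.

Grow the bacteria under conditions that switch on their secretion system, and induce the fusion beforehand, keeping inducer present during infection. Spin them onto the cells at about 500 g for five minutes in antibiotic-free medium. Try MOIs of 10, 50 and 100 for one, two and four hours, watching for rounding or detachment.

Next, suspect the fusion. Blot for full-length protein with anti-TEM, and test a lysate with nitrocefin if your strain has no beta-lactamase of its own. TEM should lack its signal peptide and leave the secretion signal free, which usually means TEM at the C-terminus for type III substrates and at the N-terminus for type IV.

You could also be missing the blue. Load for 60 to 90 minutes at room temperature in the dark, with about 2.5 mM probenecid to limit dye efflux. Excite near 405 nm and collect around 450 and 520 nm. Measure the blue to green ratio against uninfected cells, since partial cleavage can still look green.

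The quickest way to separate these is one plate with uninfected cells, TEM alone, your candidate, and a known substrate in both wild type and a secretion mutant. Add cells transfected with cytosolic TEM if you can. If those stay green, fix detection. If they turn blue but the known substrate fails, fix the infection. If only your candidate fails despite good expression, try co-expressing any likely chaperone, then move to CyaA or HiBiT before calling it negative. For a type IV candidate, try CyaA at each end in separate constructs, since some substrates are delivered well only with it at the C-terminus.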